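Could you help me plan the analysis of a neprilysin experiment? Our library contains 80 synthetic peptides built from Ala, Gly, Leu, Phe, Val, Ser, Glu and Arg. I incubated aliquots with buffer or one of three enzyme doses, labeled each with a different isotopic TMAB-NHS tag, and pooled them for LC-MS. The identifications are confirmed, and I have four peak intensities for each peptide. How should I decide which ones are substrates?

Quantify all 80 peptides in the usual way, calculating cleavage as 1 − enzyme intensity / buffer intensity. At the top dose, call losses of at least 60% good substrates and losses of 20–60% weak ones, provided the loss grows with dose.

TMAB ratios can mislead when peptides contain Tyr, His or Cys, because reagent impurities can iodinate the first two and cyanylate the third, depleting channels unequally. Your eight building blocks include none of these residues, so there is nothing to exclude on that account.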